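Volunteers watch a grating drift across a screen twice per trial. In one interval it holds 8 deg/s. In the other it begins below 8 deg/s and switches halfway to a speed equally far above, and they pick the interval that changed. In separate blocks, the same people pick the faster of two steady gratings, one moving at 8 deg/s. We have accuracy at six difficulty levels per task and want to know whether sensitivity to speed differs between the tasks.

Start from what the observer receives. Call the standard V and let the step run from V − d to V + d. Assume that each speed estimate carries independent Gaussian noise σ.

Two steady speeds separated by Δ supply two estimates, so d′ = Δ/(√2σ).

In the change task, someone could simply choose the grating that finishes faster. The final speeds differ by d, giving d′ = d/(√2σ). At equal accuracy, d = Δ.

Alternatively, they could subtract start from end in each interval and compare the results. Four estimates carry a signal of 2d, giving d′ = 2d/(2σ) and d = 0.71Δ.

The full step, 2d, is therefore 1.41 to 2 times Δ with identical noise. Dividing it by the starting speed widens this false gap.

The comparable threshold is thus (v_end − V)/V. Fit accuracy against d and against Δ, read both at 75% correct, and divide each by 8 deg/s. Estimate d/Δ within observers, with a confidence interval. A ratio reliably above 1 suggests a cost beyond scoring. Give the full step as a labelled second analysis.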